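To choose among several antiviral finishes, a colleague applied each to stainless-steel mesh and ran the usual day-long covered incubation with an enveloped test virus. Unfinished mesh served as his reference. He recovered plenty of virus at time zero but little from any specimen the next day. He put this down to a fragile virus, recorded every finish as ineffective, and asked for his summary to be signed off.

The summary should wait, because these data cannot distinguish a fragile virus from an active mesh. Bare steel can lower the recovery of a susceptible virus by several log during long wet contact, leaving a good finish little room to look better.

He needs a rerun that includes three or more empty sterile plastic dishes, inoculated, covered, incubated and recovered exactly like the mesh. In mean log₁₀ titres per cm², the fall from time zero to plastic is natural decay. The further fall from plastic to bare mesh is substrate activity, which may include retained virus. If plastic and mesh both collapse, he should shorten the exposure.

If plastic holds its titre, he should place 75 µL of virus on plastic and on finished and bare 2.5 cm squares, dry them uncovered in a safety cabinet for roughly three hours, and titrate what he recovers. Provided bare mesh now stays close to plastic, bare minus finished measures each finish. Evidence on steel is narrow, so he must confirm this with his own virus and mesh.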